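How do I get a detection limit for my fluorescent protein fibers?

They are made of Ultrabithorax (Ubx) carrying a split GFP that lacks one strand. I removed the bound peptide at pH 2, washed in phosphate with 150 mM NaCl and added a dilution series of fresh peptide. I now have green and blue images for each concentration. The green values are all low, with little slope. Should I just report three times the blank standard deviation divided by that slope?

Best answer: Hold off, because that slope may describe blocked sensors. Ubx is positively charged, and negative residues around GFP's emptied pocket appear to cling to it when the acid is neutralized. Fresh peptide then cannot enter.

Start again with new fibers. Strip for 10 minutes in 100 mM glycine-HCl, pH 2.0, then wash three times in 100 mM sodium phosphate, pH 8.0. Put 1.25 M NaCl in both solutions to screen the attraction. The useful range is about 1.0–1.25 M, since 0.5 M is insufficient and 1.5 M leaves high background.

Incubate overnight at 25°C in the phosphate buffer with 0.5 M NaCl, with and without 120 µM peptide. Normalize green intensity to diameter and blue dityrosine fluorescence, then to untreated fibers.

Once peptide clearly raises the signal, repeat your dilution series with replicate blanks. Calculate 3 × blank standard deviation ÷ slope over the linear range. Support for this preparation is limited to high peptide concentrations, so verify your estimate with samples near the calculated limit.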